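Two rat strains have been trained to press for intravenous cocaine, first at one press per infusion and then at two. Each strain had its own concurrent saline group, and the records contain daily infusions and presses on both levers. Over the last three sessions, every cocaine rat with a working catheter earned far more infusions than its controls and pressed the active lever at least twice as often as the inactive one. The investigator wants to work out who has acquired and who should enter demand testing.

Infusion counts arise from active presses, whether aimed or incidental. At ratio r, A active presses yield roughly A/r infusions, regardless of inactive pressing. When r is small, a rat pressing both levers equally can therefore take plenty of drug, and a preference may emerge only as r rises. It follows that rats exceeding saline intake without a preference should continue, since removing them could inflate a strain gap.

Here, every rat already shows both intake and preference, so that category is empty. Classify all patent cocaine rats as acquirers now and begin demand testing as usual.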